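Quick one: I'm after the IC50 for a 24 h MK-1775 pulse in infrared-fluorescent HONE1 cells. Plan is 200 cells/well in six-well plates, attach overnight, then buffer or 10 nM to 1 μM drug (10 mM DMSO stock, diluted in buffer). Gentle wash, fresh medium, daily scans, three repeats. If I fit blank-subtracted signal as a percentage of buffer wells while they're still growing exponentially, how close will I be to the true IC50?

Your buffer wells lack DMSO, but 1 μM from a 10 mM stock is a 10,000-fold dilution, so the top dose contains only 0.01%, and the lower doses contain less. That is tenfold below the routinely tolerated 0.1%, and it is washed out after a day. It won't shift the curve appreciably, so buffer is a fine control.

Blank-subtracted fluorescence should track cell number once it is clear of background, and reading during exponential growth stops treated wells catching up with saturated controls. Seeding 200 cells adds roughly 7% counting noise per well, which the repeats will average down. Use the same scan day for each repeat, since the IC50 depends somewhat on readout time, and fit a four-parameter curve to each run.

Provided your doses bracket the midpoint, you should be close, with ordinary experimental scatter of roughly twofold or less. Go ahead as planned, and report it as the IC50 for outgrowth after a 24 h pulse, stating the day measured.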